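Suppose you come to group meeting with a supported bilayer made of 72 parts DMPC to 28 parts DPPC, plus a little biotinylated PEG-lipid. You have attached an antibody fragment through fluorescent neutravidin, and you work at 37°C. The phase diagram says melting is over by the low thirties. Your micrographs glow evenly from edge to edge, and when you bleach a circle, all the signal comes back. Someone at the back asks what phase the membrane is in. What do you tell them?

Tell them the ligands are mobile in a connected fluid, and that you haven't excluded gel nanodomains. Why so cautious? That diagram was drawn for lipids with nothing attached. A few degrees above melting, attaching neutravidin can itself create domains, a few hundred nanometres across or less. Your microscope blurs them away, and the anchors travel around them like boats around islands, so everything you bleached gets replaced.

Here is how you find out. First, make your mixture, some neighbours on either side, and pure DMPC, which is fully fluid at 37°C. Keep the support, anchor fraction and temperature identical, and use brightness to confirm similar protein coverage.

Second, and do this even if you do nothing else, use atomic force microscopy twice. Scan the naked bilayer at 37°C over about three micrometres. Then put your normal amount of protein into the liquid cell, wait about an hour, and scan again. Only that second picture shows the surface you actually use.

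Third, bleach the labelled protein on every composition with a brief, uniform circular pulse. The mobile fraction R is final minus postbleach intensity, divided by prebleach minus postbleach. D is 0.224 times the radius squared, divided by the recovery half-time.

Fourth, plot both against composition and find where D levels off. On that plateau, with R near one, the data fit a single fluid phase. If D is repeatedly lower while R holds, suspect obstacles. Expect a small drop, perhaps a tenth or a fifth, which you would never notice without the reference. If both fall, the fluid is breaking into disconnected pools.

Fifth, ask whether your bumps are merely clumped protein. Scan coated DMPC, and see whether the bumps vanish on warming and return on cooling.

Finally, if you need one phase, pick a mixture comfortably within the plateau. Find that boundary yourself, because the evidence covers one lipid pair and one linker, the gel assignment is an inference, and the mechanism is unknown.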